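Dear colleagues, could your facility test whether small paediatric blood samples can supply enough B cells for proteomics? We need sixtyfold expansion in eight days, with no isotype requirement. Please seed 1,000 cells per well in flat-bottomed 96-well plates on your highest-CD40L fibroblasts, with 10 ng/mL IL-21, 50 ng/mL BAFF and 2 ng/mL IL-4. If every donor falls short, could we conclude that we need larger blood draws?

That inference treats a richly supplemented culture as the most that the cells can do. Yet supplements can oppose one another, and then the richest recipe sets an artificially low ceiling. Agreement among samples offers no reassurance when all share that recipe.

The likely opponents in your request are IL-4 and our strongest feeder, although why they conflict remains uncertain. A shortfall could therefore come from the culture, and lead you to take more blood from children unnecessarily.

In B cells grown with CD40L and IL-21, survival and yield can fall with only 1 ng/mL IL-4, and fall further when CD40L expression is high. Projects that need IgE can soften the first-week loss with plenty of low-expressing feeders, but yours can simply omit IL-4. We suggest 10 ng/mL IL-21 alone, as BAFF contributes little. Good cultures can then reach roughly a hundredfold, though we can't promise that for your donors. Let us split each pilot sample between that recipe and yours, count live B cells on day eight, and calculate blood volumes from the better yield.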